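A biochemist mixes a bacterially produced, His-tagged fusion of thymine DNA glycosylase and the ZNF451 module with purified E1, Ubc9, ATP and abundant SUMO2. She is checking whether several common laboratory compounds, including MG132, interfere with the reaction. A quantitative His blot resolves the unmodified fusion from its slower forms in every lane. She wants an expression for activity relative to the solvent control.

Each conjugated molecule leaves the unmodified band, U, and joins the shifted bands, S. The modified fraction is therefore f = S/(S + U), and early in the reaction, relative activity is f(compound)/f(solvent).

Inside cells, MG132 can reduce f, probably because undegraded conjugates sequester SUMO2/3. Her purified mixture has no proteasome to inhibit, so she can apply the formula as it stands.

For cellular follow-up, she should withhold MG132 unless her own comparison favors it, as findings conflict. Her inactive control would need both SUMO-interacting motifs mutated, because changing one can leave activity.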